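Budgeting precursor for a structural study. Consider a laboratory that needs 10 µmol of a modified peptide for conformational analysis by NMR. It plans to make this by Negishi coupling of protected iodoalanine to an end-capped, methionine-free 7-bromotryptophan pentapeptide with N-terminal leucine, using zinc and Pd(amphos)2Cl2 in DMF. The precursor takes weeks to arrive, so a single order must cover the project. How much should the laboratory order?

The telling detail is the pairing of a capped 7-bromo pentapeptide with neat DMF. These peptides dissolve poorly in DMF and often give little product, so the solvent must be settled before the budget. Anhydrous DMSO dissolves them and supports coupling, despite its reputation for coordinating metals.

Degas the peptide in anhydrous DMSO with argon for 30 minutes. Hold acid-washed, dried zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and solid iodoalanine (4.0 equivalents) under argon for 10 minutes. Add DMSO, then the peptide. Purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours. Cool, centrifuge, purify by reversed-phase HPLC and check by NMR, since iodoalanine can leave contamination that LC-MS misses.

Expect nearly half of the peptide material to be product and about a quarter to be debrominated. Conversion counts both and would understate the order. Instead, calculate:

precursor = target ÷ (product fraction × purification recovery).

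With planning values of 0.4 for product fraction and an assumed 0.5 for recovery, order 50 µmol and couple it in neat anhydrous DMSO.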